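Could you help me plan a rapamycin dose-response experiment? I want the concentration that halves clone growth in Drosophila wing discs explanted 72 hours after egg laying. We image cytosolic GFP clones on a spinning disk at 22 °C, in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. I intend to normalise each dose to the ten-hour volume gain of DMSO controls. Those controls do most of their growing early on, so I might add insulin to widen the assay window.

Sort out the controls before dosing, since every point on your curve is divided by them. If they stall early, slower treated clones may partly catch up and distort the halfway concentration.

1. Try adenosine deaminase (ADA) ahead of insulin. It breaks down extracellular adenosine, which can restrain fly cell division, and reportedly improves long cultures of young discs. Insulin would also stimulate the pathway you are inhibiting. On the day, mix 41.5 µl of fresh 10 µg/ml ADA into 50 ml of medium, giving 8.3 ng/ml. Don't bother with methoprene, which is said to be ineffective here.
2. Culture siblings with ADA or its vehicle from dissection, including unimaged discs, and score late growth and mitoses. The evidence is qualitative and the best dose is unsettled, so you may need to titrate.
3. Plot ln(V₂/V₁)/(t₂ − t₁) each hour. Look for sustained growth, with volume doubling in very roughly eight hours.
4. If ADA helps, include it at every rapamycin dose. Otherwise, investigate oxygen, compression and insulin signalling.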